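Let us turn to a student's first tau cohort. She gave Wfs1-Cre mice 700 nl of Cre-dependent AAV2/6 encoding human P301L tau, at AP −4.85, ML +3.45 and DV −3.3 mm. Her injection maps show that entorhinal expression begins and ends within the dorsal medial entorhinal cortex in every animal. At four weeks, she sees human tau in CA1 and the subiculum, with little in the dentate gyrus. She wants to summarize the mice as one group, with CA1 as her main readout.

Can she do that? Yes, she can. With this driver, the destination shifts when injections sit more ventrally, around DV −3.7 mm, where tau spreads to the dentate and CA1 labeling weakens. A cohort containing such placements would have to be split. But she injected at −3.3, and her maps show that expression stayed dorsal in every mouse. The textbook expectation that Wfs1 neurons deliver tau toward CA1 therefore applies. She should go ahead, count tau-positive CA1 somata per unit area, and report the animals together.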